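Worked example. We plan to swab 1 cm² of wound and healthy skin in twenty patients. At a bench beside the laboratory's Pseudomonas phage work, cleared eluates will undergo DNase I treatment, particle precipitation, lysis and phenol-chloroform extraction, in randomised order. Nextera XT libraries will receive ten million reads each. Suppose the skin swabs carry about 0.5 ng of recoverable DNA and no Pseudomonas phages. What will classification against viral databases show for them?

The important detail is that samples containing only 0.5 ng of DNA will be opened beside Pseudomonas phage work. Whether stray material matters depends on how it compares with that input.

As a rough estimate, 0.5 ng is the mass of ten million phage genomes of 50 kb each. An ordinary lysate at 10¹⁰ particles per millilitre contains that many in one microlitre. Just ten nanolitres carried over on a glove, pipette or shared reagent would therefore contribute about 1% of the DNA, or around 100,000 of the ten million reads. A hundredth of that carryover could still yield about 1,000 reads.

The protocol offers little protection. DNase I removes exposed DNA but spares genomes inside intact capsids, and precipitation then collects those particles along with the patients' viruses. Free DNA introduced after digestion also survives and is amplified with the library. Randomising the order helps prevent processing batch from being confounded with sample type, but it removes no contamination. If the wounds yield more DNA, the same carryover will occupy a larger share of the skin libraries.

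The skin results are therefore likely to include Pseudomonas phages that were never on the patients, alongside real residents such as Cutibacterium and Staphylococcus phages and papillomaviruses. The amount cannot be predicted, but contaminants could be prominent among classified reads, because laboratory phages usually match databases well while much of the skin virome does not. They could even appear to be enriched in healthy skin.

Move extraction and library setup to a separate clean area with dedicated pipettes and reagents, and carry blank swabs through every batch to sequencing. Compare any Pseudomonas phage reads with those blanks and the laboratory's stock genomes before attributing them to a patient.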